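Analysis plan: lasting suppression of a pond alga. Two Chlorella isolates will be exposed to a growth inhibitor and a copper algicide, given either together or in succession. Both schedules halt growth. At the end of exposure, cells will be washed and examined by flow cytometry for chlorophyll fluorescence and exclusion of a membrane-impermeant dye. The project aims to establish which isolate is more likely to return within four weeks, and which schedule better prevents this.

The primary endpoint will be the fraction of independent, washed cultures that regrow by day 28, estimated separately for every isolate, dose and schedule. Cytometry cannot supply this answer. Arrested cells may retain pigment and intact membranes without being able to divide, while a few competent cells can repopulate a flask, so staining and recovery may give opposite rankings.

Cultures will be counted weekly in fresh medium. A positive must show rising cell numbers and survive passage. Each condition will be reported as p = regrown/started, with an exact 95% binomial interval. Inhibitor-only controls will show whether recovery is possible without copper. Absolute dye-excluding counts will be a secondary outcome, because ratios to controls conceal baseline differences.

No recovery rate will be borrowed from another organism. A pilot will supply p and show whether staining tracks recovery in these algae. If follow-up work needs k recovered cultures, n will satisfy P[Binomial(n, p) ≥ k] ≥ 0.90.

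Negative flasks will be kept through week eight and reported as showing no regrowth by the last day inspected.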